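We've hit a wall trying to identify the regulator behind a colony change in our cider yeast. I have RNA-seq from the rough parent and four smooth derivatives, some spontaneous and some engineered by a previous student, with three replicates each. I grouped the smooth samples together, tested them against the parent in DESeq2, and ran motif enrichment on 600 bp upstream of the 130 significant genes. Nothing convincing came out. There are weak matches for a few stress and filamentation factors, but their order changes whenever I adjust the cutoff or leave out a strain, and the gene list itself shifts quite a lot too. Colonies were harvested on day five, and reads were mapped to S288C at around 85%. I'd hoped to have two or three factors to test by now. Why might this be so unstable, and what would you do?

Most likely your four strains are smooth for different reasons, so pooling them blends unrelated responses. Day five may also mostly capture downstream effects, and 600 bp misses distant sites (the FLO11 promoter spans about 3 kb).

Run a PCA, contrast each strain with the parent separately, and check FLO11 in each. Losing Flo11 may feed back on regulators such as TEC1, so where FLO11 is low, a filamentation signal could be cause or consequence. Plot fold changes by chromosome too, since aneuploidy commonly switches morphology. Your 85% mapping is a lesser concern.

Then get the student's genotypes and sequence all five strains at about 50x, looking for copy number changes and mutations. That is likelier to name your regulator than motifs are. If it doesn't, repeat the RNA-seq just before wrinkling starts.

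If FLO11 is down and you want candidates now, delete FLO8, TEC1 and MSS11 individually in the parent, removing every copy.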